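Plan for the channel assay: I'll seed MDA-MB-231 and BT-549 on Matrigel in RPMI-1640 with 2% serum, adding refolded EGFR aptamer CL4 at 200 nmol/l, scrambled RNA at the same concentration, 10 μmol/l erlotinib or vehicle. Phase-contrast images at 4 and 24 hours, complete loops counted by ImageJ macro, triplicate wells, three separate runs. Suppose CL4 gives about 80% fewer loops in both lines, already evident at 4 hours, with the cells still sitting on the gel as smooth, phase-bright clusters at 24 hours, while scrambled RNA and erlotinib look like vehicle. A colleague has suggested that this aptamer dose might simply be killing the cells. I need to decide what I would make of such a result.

Your colleague's suggestion is reasonable, since dying cells cannot build networks, but consider how much death it would take. To remove 80% of the loops, CL4 would have to disable a large share of both lines within four hours. Cells hit that hard should be shrunken, blebbing, fragmented or detached by 24 hours. Yours would still be smooth, phase-bright clusters, which fits living cells that stick to each other but fail to spread and extend cords. Brightness alone doesn't prove viability, and some later apoptosis is possible, but that would not explain the early effect. General RNA toxicity is also unlikely at 200 nmol/l when the scrambled sequence does nothing.

I would read this as sequence-specific inhibition of network formation by CL4, with killing an unlikely explanation. The lack of effect of erlotinib, at a dose that should inhibit EGFR, suggests that the process does not need the receptor's kinase activity. CL4 may instead disturb a kinase-independent role, such as cooperation with integrins in matrix adhesion, although this assay doesn't establish that mechanism. A live/dead stain on the final wells would be an easy way to document viability for your colleague, and I would expect it to show mostly live cells.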